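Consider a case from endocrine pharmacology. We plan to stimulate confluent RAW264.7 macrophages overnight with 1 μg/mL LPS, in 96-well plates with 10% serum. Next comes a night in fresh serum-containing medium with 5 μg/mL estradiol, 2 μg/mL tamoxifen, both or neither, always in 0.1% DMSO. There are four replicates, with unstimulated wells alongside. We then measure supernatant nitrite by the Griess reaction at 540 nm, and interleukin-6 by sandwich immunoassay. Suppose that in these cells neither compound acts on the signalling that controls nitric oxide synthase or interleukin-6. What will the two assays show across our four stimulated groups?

Let's start with what differs between our four stimulated groups. They share the same LPS exposure, medium change, serum and DMSO. With signalling effects excluded, a difference would have to come from the number of working cells or from the detection chemistry.

Could the compounds damage enough cells to mimic an anti-inflammatory effect? That error wouldn't cancel against the vehicle wells, and we would need to lose roughly a fifth of the productive cells to see a convincing drop. Our doses convert to about 18 μM estradiol and 5.4 μM tamoxifen. Tamoxifen can damage membranes and mitochondria, but overnight killing in serum generally takes roughly 10 to 20 μM or more, and 10% serum binds much of both compounds. Estradiol at this dose might slow division, but confluent, LPS-treated cells are barely dividing anyway. The combination has the smallest margin, yet substantial loss in one night is unlikely.

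Could the compounds distort the readings? Neither absorbs appreciably at 540 nm or should consume meaningful nitrite in neutral medium, and the immunoassay washes them away before detection. Background from serum and any phenol red is shared, so it does cancel.

We should therefore see about the same nitrite and the same interleukin-6 in all four stimulated groups, with both clearly above the unstimulated wells. The medium change removes the first night's output, but nitric oxide synthase remains active and interleukin-6 secretion continues, even if it wanes. Estradiol, tamoxifen and the combination should all match the vehicle within ordinary scatter.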